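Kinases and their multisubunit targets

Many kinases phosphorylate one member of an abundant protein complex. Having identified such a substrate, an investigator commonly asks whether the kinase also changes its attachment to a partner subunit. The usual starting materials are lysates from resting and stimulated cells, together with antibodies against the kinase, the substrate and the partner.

A co-immunoprecipitation reports an average over every bait molecule captured. With a subunit as bait, a change confined to kinase-bound complexes shrinks to the fraction bound multiplied by the proportion altered, often far below what blots resolve. Therefore, precipitate the kinase, using an antibody against the total protein, and compare the partner/substrate ratio in the eluates between conditions. A decline, with substrate/kinase steady, indicates altered composition in the bound pool, through either remodeling or a preference for partner-free substrate. The kinase must bind stably enough to survive washing.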